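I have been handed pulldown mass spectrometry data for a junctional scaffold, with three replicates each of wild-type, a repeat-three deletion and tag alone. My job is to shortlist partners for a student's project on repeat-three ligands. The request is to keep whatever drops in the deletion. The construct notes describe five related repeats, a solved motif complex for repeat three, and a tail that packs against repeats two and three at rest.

That tail worries me. If wild-type is mostly shut, removing repeat three could unmask the other four. A true ligand that also recognises those repeats could go up, and the requested filter would throw it away. Ligands unique to repeat three should still drop.

I will normalise to captured scaffold, using peptides shared by both constructs, and compare each bait with tag alone. Wild-type may be near background, so I won't rank on fold change. I will keep enriched partners that fall, hold steady or rise, and see where the structurally proven ligand lands.

For those with a candidate motif, I will model each repeat in AlphaFold Multimer, checking that known positives and negatives separate. The shortlist should then rest on pulldowns with isolated repeats and on motif mutants, which ought to erase any gained binding too.

Unmasking is only a hypothesis, and this table cannot establish it. I will ask for an independent activating mutation, with and without the deletion, before offering it as the explanation.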